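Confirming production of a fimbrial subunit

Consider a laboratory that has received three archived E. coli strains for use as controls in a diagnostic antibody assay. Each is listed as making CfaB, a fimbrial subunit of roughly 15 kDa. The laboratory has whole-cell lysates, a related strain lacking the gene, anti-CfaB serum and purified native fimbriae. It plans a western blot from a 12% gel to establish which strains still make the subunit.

A band's position depends partly on the rest of the sample. CfaB in lysate can run consistently above identical CfaB from purified fimbriae, so insisting that they align risks discarding good strains. The proper reference is purified fimbriae mixed into negative lysate, included from the outset.

Match growth conditions and cell equivalents across strains. Add fimbriae to a portion of negative lysate before the sample buffer, aiming for the test bands' intensity. Load fimbriae alone, the mixture, the test lysates and untreated negative lysate next to one another. Score a strain positive when its band is level with the mixture's and has no counterpart in the negative lane.

The slowing is documented in only one laboratory's gel system, so measure it between your pure and mixed lanes and derive a tolerance from repeats. Resolve doubtful cases by adding fimbriae to the test lysate: one stronger band supports identity, while a persistent doublet suggests a real difference.

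This reasoning requires a mature, untagged standard. Surface display needs separate evidence, such as antibody agglutination.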